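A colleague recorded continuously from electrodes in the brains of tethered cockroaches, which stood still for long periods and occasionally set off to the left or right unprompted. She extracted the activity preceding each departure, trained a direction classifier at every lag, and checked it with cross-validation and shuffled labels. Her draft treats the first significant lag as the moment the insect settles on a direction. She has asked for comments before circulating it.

That lag may only measure how slowly the activity relaxes. Selecting departures hides every occasion when a similar state passed without movement, so accuracy can rise early even if direction is unforecastable. Shuffling misses this because the selected segments really differ.

She should sample backward-looking windows on a fixed clock across all standing periods and predict left, right or no departure at several horizons, using held-out blocks with natural frequencies. Direction needs its own score. The aligned curve needs a simulated comparison with matching dynamics, where direction-associated states trigger departures only when an independent random gate opens.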